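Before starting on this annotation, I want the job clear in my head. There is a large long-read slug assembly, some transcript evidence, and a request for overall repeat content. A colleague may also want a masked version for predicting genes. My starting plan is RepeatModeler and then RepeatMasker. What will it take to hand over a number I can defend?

It will take an independent search for tandem repeats. In *Deroceras laeve*, the two programs alone produce a sensible-looking total, with a few percent simple repeats and virtually no satellites, while most tandem sequence goes uncounted. Tandem Repeats Finder (TRF) raises the total by more than a quarter of that long-read assembly's length. So I can't judge completeness by whether the summary looks normal.

First I'll build the library and run RepeatMasker as planned. In a spare copy of the assembly I'll overwrite the interspersed repeats with Ns, to avoid finding them twice.

Next I'll run standalone TRF on the copy. It works without a library, but reports nothing with a unit longer than the maximum period I choose, so the settings go in my notebook.

Then comes the counting. A single array may be returned under several periods, which means merging overlaps before adding up lengths. My total is the length of the union of TRF and RepeatMasker intervals over the assembly length. I'll set that against everything RepeatMasker covers, simple and low-complexity hits included, and list the difference as the TRF category.

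Is this sure to work? I can rely on it to count each detected base once and to show how much my total depends on the tandem search. For this type of assembly, that makes it the default. The size of the gain in *D. laeve* isn't a forecast for other slugs, so I'll use whatever I measure. Better gene models are a less certain matter, and the expanded mask is only worth a try. If the gain is big and my colleague needs a mask, I'll lowercase the union on one chromosome and extend it only after confirming that the added masking mostly avoids transcript-supported coding exons.

The number I hand over will include the merged TRF hits in either case.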